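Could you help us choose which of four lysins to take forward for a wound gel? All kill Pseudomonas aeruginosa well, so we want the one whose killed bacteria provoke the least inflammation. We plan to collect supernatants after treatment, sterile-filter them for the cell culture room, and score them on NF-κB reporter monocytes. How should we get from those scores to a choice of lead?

Change the sample preparation before you rank anything. Supernatant from P. aeruginosa killed by the lysin GRC-ML07 stimulates NF-κB, but looks inert after passing through a 0.22 µm membrane. Whether your candidates share this behavior needs checking for each one. If any does, it could win simply because its activity was filtered away.

1. Make one supernatant per lysin at the intended dose. Keep most of it unfiltered, and filter an aliquot for comparison.
2. Culture 100 µL of every portion on Mueller–Hinton agar overnight at 37 °C. Admit only preparations that yield no colonies, as survivors would distort the scores.
3. Give 50,000 monocytes in 180 µL a 20 µL dose for 20 hours. Include buffer and each enzyme alone, and verify viability so that dead reporters don't pass for low inflammation.
4. Compare each pair. A drop after filtration shows that the filtrate flatters that candidate.

Rank the four by the activity of their sterile, unfiltered supernatants, and use that ranking to pick your lead.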